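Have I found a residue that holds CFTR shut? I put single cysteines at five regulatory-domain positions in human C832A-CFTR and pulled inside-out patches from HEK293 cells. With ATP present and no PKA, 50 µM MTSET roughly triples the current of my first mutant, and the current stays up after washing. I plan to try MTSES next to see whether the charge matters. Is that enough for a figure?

Not yet, because C832A can do this by itself. It retains native cysteines, and cytoplasmic MTSET raises its current two- to threefold with or without PKA. The pre-PKA rise survives washing, so your result does not even establish labeling. Responsive sites give something nearer ten- to twentyfold, though that is no cutoff.

Run plain C832A first, then each mutant identically:

1. Record for at least three minutes in 1 mM ATP.
2. Apply 50 µM MTSET to a plateau, and check whether more adds anything.
3. Wash with ATP present, then add 75 nM PKA.
4. Using leak-subtracted currents, report F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after PKA).

Claim a site only if its F significantly exceeds the parent's. A helps because tiny baselines make F noisy.

Skip MTSES. Just 50 µM inhibits this background strongly and irreversibly. Aspartate or glutamate substitution can probe negative charge, with its own validation.

Evidence for these background effects is limited and labs differ, so confirm both on spare parent patches.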